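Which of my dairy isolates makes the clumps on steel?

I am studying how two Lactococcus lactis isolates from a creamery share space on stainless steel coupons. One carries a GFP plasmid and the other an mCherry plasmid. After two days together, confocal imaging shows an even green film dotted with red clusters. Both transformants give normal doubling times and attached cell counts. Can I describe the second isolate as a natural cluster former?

Not yet, because normal growth and counts say little about arrangement. In Streptococcus mutans, an mCherry construct can clump one isolate while sparing another. The evidence is slight and may not extend to Lactococcus, so check directly.

Put each plasmid into each isolate separately. Image all four transformants individually on steel beside both unlabeled parents, using a shared, spectrally distinct counterstain, in at least three independent runs. Exclude versions whose coverage, cluster size or thickness consistently departs from the parent beyond replicate variation. Then repeat your mixture with versions that pass.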